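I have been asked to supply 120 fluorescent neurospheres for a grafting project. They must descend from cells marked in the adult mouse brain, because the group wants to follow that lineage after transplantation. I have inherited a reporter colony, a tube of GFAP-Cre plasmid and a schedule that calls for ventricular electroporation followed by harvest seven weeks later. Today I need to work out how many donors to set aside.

Before counting donors, I need to ask which cells would receive the DNA. From the adult ventricle, it goes mostly to the ependymal layer and essentially misses the lineage I need to grow. The GFAP promoter cannot compensate for that, and seven weeks of waiting will not either. I would probably see a few labeled neurons in tissue, then watch fluorescent clusters stall at 5-10 cells while unlabeled spheres thrived. I would have nothing to graft.

I will therefore request GFAP-CreERT2 reporter donors and give them tamoxifen, warning the group that deeper astrocytes recombine as well. Transfecting cultured spheres would be easier, but it would not tell us their origin in the brain.

I will start with about three donors, choose a size threshold in advance, and passage labeled spheres to confirm self-renewal. With p as the labeled fraction of full-sized spheres, I need 120 / (p × spheres per mouse) donors, rounded up.

If the project moves to neonates or spinal cord, I must reassess, because this reasoning does not carry over.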